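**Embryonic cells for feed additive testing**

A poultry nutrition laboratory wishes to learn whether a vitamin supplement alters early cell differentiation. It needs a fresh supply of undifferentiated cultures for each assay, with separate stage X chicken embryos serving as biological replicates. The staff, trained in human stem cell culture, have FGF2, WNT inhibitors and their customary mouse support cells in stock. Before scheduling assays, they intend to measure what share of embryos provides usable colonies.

Establish the cultures on inactivated STO mouse fibroblasts, using IWR-1 and XAV-939 together with 4 ng/mL FGF2. Of these choices, the feeder has the greatest effect. The primary mouse embryonic fibroblasts familiar from human cell work leave roughly nine chicken embryos in ten without stem-like colonies in this medium, whichever inhibitors are present. With STO, the great majority yield colonies. The mechanism remains unexplained.

**Preparing the layer.** Multiply STO cells in DMEM containing 10% fetal bovine serum. Arrest them with mitomycin C at 10 µg/mL for two hours, wash them, and store enough frozen portions for the whole assay series. One day before seeding, plate them in 24-well dishes treated with 0.1% gelatin.

**Starting the cultures.** Isolate the area pellucida, break it up with gentle pipetting, and seed one embryo per well. Renew the medium every day. Two to three days later, release the colonies with a five- to seven-minute Accutase treatment and transfer them to 12-well dishes of fresh STO.

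Two other mammalian habits should be dropped. FGF2 at 10–20 ng/mL impairs passaging, and each of the mouse "2i" compounds, PD0325901 and CHIR-99021, suppresses colony formation.

**Measuring the yield.** Express the number of colony-producing embryos as a fraction of all those seeded. Suitable colonies are flat, and their cells have large nuclei with distinct nucleoli. Verify SSEA-1 staining and the formation of all three germ layers in embryoid bodies. Measure POUV, SOX2 and NANOG, expecting lower levels than in fresh blastoderm. When most wells differentiate, examine the feeder first.

**Scheduling the assays.** The cultures persist for only several passages, so test the supplement early and plan repeated derivations. Any reserve should be frozen promptly and checked after thawing. These recommendations rest on limited experience with one breed, and each laboratory should try its feeder lot and inhibitor concentrations on expendable embryos.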